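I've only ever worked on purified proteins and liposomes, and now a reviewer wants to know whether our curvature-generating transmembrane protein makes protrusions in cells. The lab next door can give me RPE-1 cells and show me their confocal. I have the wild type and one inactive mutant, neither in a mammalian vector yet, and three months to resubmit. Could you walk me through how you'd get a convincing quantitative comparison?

Three months is enough. I would compare wild type and mutant at matched surface expression, tracing protrusions by the protein's own fluorescent tag. Induced tubules can be very thin and actin-poor, so phalloidin and even the membrane dye DiI may miss them or their tips, shrinking your effect.

- In weeks 1 to 3, order both genes synthesized in a CMV vector, with monomeric GFP on a terminus away from the functional region. Get a GFP-tagged, non-tubulating surface membrane protein as a control, and mCherry-CAAX as an independent marker. Meanwhile, learn cell culture next door.
- In weeks 4 and 5, pilot transfections on fibronectin-coated glass, starting with about 0.5 µg DNA per 24-well. RPE-1 cells can transfect modestly with lipids, so electroporate if needed. Confirm that both proteins reach the surface, ideally by staining an extracellular epitope after fixation without detergent, because a mutant stuck in the ER proves little. Rely on mCherry-CAAX only if it matches the GFP counts and lengths.
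- In weeks 6 to 9, run three or four independent transfections. At 24 hours, image subconfluent cells live, or fix in warm 4% formaldehyde with 0.1% glutaraldehyde for 15 minutes. Image 30 to 50 cells per group at 63x with 0.3 µm steps, selecting them by expression alone.
- In weeks 10 and 11, measure protrusions above a preset length, such as 5 µm, per unit perimeter and their lengths in Fiji, blinded, and run statistics on experiment means.

Membrane tubes can fix poorly, so compare GFP counts and lengths before and after fixation in each group during the pilot, and measure live if either falls. If your protein stays intracellular, look for tubulation of that compartment instead.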